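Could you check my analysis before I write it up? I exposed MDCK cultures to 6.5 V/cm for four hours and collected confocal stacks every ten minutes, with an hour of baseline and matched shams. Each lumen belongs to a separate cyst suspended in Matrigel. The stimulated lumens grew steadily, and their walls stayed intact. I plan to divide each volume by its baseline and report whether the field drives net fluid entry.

Your lumens sit in separate cysts in gel, with no monolayer attached. Volume can give the wrong transport direction in domes, where the field makes the surrounding sheet migrate and probably breaks the rim seal. Your cysts have neither that sheet nor that rim, so there is no need to stall migration with a drug.

Go ahead as planned. Divide each lumen's volume by its own baseline and compare stimulated cysts with shams at matching times. Growth beyond that of the shams supports net fluid entry driven by the field.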